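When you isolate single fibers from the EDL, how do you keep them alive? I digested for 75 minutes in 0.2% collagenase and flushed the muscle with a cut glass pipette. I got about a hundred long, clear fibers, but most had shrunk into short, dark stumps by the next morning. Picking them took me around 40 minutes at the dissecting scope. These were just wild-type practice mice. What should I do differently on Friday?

Your fibers most likely hypercontracted because 40 minutes at the scope let the medium cool and turn alkaline. A hundred long, clear fibers suggests the digestion was about right. On Friday, work for only five to ten minutes at a time, alternating dishes so each gets at least ten minutes back at 37°C and 5% CO2. Use pre-equilibrated DMEM with pyruvate, adding 10 to 25 mM HEPES for picking.

The next suspect is handling damage, which can take hours to show. Fire-polish the cut pipette, coat pipettes and dishes with horse serum, and flush gently without bubbles. Handle the muscle only by its tendons, and digest another 10 to 15 minutes if fibers need force to come free.

Pass the fibers through two or three washes to remove collagenase and debris, then rest them for an hour in the incubator before moving them to rich medium. DMEM with 10% horse serum and 0.5% chick embryo extract works well for floating culture.

To find the cause, put the first twenty washed fibers straight into their own dish in the incubator. If only those survive, it was bench time. If they die too, look at trituration, then try fresh medium and another collagenase lot. Losing a few overnight is normal.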